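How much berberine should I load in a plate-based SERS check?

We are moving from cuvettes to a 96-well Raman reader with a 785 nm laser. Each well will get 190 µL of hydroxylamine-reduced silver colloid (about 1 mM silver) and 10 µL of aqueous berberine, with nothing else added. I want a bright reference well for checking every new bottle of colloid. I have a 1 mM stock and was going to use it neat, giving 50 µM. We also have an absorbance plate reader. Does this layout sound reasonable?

Best answer: Keep the volumes, but dilute your stock fiftyfold to 20 µM. That gives 1 µM in the well, which should be several times brighter than 50 µM.

With no salt present, berberine has to aggregate the silver as well as supply the spectrum, and this is just as true in a well as in a cuvette. The aggregates it makes matter more than how many molecules you load. The signal peaks sharply near 1 µM, settles to a weak plateau at 10-100 µM and disappears at 0.1 µM. Too little probably leaves the particles charged, and too much may reverse their charge, although that explanation is unconfirmed.

The optimum rests on coarse concentration steps with one recipe in water, so confirm it on your first plate.

1. Prepare stocks of 2, 20, 200 and 2000 µM. Your volumes turn these into 0.1, 1, 10 and 100 µM. The highest needs a fresh stock.
2. Dose replicate wells, mix and read immediately. Stagger the additions so that the last well is no older when read than the first.
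3. Integrate the band at 1242-1308 cm⁻¹. Differences of 5-10% are ordinary scatter.
4. Take extinction spectra of matching wells at the same age, and look for the strongest aggregate band near 700 nm. Overdosed wells aggregate too, so simply seeing that band or a colour change is insufficient.
5. Add points around the best well, such as 0.5, 2 and 5 µM. A monolayer calculation cannot replace this, because its uncertainty spans the whole peak.
6. Normalise several Raman bands to their own maxima. If they follow one concentration curve, molecular reorientation is an unlikely cause.

Then test every bottle at the same concentration. If one looks weak, try less berberine in a fresh portion before discarding it.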